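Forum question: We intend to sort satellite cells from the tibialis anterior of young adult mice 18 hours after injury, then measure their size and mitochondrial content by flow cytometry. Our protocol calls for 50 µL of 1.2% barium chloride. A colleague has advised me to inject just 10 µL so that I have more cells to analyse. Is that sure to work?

Best answer: Yes, 10 µL leaves more detectable satellite cells in that muscle at that time. With 50 µL the population is heavily depleted before you start digesting, and a cytometer can only analyse what the tissue supplies. Nobody needs to know whether fluid volume or barium dose is to blame for the change to help, since you are lowering both.

It will not give you an uninjured muscle's numbers. Budget for roughly half the normal population before any losses in preparation, and treat your measurements as describing those remaining cells.

Your particular difficulty is that a small injection can miss parts of the muscle. Digestion mixes cells from those parts, which may still be resting, with cells from the lesion. Set aside some identically injected muscles for sections at several levels, and count damaged and spared regions separately. If much is spared, try better needle placement before adding fluid.

Run uninjured controls, and report cells recovered per muscle along with your gate percentages. Take your colleague's advice and inject 10 µL of the 1.2% solution in sterile demineralised water.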